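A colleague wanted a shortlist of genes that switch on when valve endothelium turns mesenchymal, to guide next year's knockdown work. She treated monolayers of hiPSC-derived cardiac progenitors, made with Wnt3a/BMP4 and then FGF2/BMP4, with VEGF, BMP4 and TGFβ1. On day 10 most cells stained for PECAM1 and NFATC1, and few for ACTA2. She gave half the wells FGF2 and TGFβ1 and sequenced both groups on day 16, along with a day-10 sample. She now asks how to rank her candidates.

The usual ranking compares treated with untreated day-16 wells, but it misses genes that rose in both. That is a real risk here. Cells specified with BMP4 and TGFβ1 can stain cleanly on day 10 and then turn mesenchymal unprompted, probably because those factors promote the transition.

Before ranking, she should cluster all three groups. Untreated day-16 samples should sit with day-10 samples, retain PECAM1 and NFATC1, and show no marked rise in COL1A1, POSTN, CDH2 or TWIST1. Labs differ in whether and when they see drift, so her own controls must decide.

Unless they prove stable, she should rederive. She can replate day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165 as the sole specification factor, adding 10 µM Y27632 for one day and feeding on alternate days. From day 10, controls keep that VEGF dose, while treated wells get 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead. Support for this recipe is limited, so she should repeat the clustering before choosing knockdown targets.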